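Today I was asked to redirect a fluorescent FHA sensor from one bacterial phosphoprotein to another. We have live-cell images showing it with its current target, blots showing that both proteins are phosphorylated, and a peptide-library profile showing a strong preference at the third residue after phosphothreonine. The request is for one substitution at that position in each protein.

That preference was measured on peptides, whereas my sensor meets whole proteins. A second contact could hold it on the old target, and the edited newcomer might gain nothing. I'll model both complete phosphoproteins with the domain, find contacts unique to the target outside the motif, and mutate them on the substrate, the sensor, and both, checking phosphorylation, abundance, and aggregation. I'll also try domains with other preferences. If all follow one protein, it may supply most of the accessible phosphothreonine. Evidence for either explanation is thin, so I won't promise a switch.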